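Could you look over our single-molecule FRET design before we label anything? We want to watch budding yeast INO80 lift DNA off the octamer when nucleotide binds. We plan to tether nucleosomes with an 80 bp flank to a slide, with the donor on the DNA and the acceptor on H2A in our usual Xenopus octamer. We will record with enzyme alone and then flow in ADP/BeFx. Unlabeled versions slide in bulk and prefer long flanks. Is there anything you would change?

Build the labeled octamer from yeast H2A, H2B and H3, keeping only H4 from Xenopus, which is a validated substitute. An all-frog octamer slows yeast INO80 by well over tenfold and masks the extra unwrapping that the analog induces, even though long flanks are still preferred. Because the cause lies in the substrate, changing instruments will not remove it, and you could mistake unchanged traces for an unresponsive enzyme. Move the acceptor to yeast H2A, confirm that the dyes leave bulk sliding intact, and record both nucleotide conditions on those nucleosomes.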